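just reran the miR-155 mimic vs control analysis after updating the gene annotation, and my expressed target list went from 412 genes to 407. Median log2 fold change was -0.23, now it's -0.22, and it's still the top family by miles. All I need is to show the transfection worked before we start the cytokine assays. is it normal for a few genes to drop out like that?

Yes, that's normal. Annotation updates merge or retire gene IDs and revise gene boundaries, which can nudge a few borderline genes below your expression cutoff. Losing five of 412 is about 1%, and a median shift from -0.23 to -0.22 changes nothing.

Your transfection worked. A modest drop across hundreds of predicted targets is what a functioning mimic usually produces, and having miR-155 far ahead of every other family shows that the effect is specific.

For the record, save a cumulative distribution plot of log2 fold changes for the targets against expressed genes with no site, and note which annotation version you used. Then go ahead with the cytokine assays, keeping the same mimic dose, cell density and transfection conditions.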